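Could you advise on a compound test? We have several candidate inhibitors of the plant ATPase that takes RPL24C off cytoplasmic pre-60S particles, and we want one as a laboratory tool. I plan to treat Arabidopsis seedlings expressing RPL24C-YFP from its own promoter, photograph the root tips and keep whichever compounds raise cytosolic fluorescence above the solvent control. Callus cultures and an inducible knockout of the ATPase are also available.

A quick ranking on that basis could discard your best inhibitor. RPL24C-YFP is already plentiful in the cytosol of Arabidopsis root tips, and genetically blocking its release lowers that signal. More protein can be trapped on particles even as the sum of free and trapped protein declines. Why the total declines is unknown.

Build the test around YFP-NOG1-1, with the tag at the N terminus. This factor normally sits in the nucleolus, so its appearance in the cytosol is easy to see. By inference from yeast, it cannot leave exported particles until RPL24C has gone.

First, verify that untreated seedlings have bright nucleoli and a nearly dark cytosol. If the two are comparable, change reporters. BUD20-YFP is an option, though its support is qualitative. Also confirm shuttling with 10 µg/mL leptomycin B, which should confine the fusion to the nucleus.

Next, put the reporter into your knockout as a positive control and image it about three days after induction. If the ATPase has a second fluorescent tag, use its disappearance to find knockout cells. Run a time course for the compounds, since they may act sooner, and keep microscope settings constant throughout.

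Then rank compounds by the gain in mean cytosolic intensity after background subtraction. The ratio (cytosol − background)/(nucleus − background) is secondary, because a compound that merely dims nuclei would score well. Imaging support for this reporter is limited, so derive the hit threshold from the spread among solvent-treated roots.

Finally, test hits biochemically, as unrelated maturation defects may move the reporter too. Separate cytosolic 60S particles from treated and control callus on sucrose gradients, including knockout callus at six days after induction. Compare them by mass spectrometry, normalized to total signal, and pursue compounds that enrich RPL24C, NOG1-1 and BUD20.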